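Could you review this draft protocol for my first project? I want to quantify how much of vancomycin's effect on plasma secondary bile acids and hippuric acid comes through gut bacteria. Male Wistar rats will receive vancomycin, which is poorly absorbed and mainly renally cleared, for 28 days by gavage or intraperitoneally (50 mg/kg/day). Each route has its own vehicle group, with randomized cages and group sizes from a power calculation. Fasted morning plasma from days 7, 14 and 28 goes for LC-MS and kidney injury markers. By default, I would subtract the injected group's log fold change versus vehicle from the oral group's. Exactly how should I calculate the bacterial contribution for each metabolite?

Your subtraction gives the bacterial contribution only if injection reproduces the direct effects of oral dosing while leaving the gut bacteria alone. Cage effects, handling and feeding time are reasonably covered by your randomization, route-matched vehicles and fasted sampling, provided cage enters the analysis. The trouble lies in what the injected group represents.

Mainly renal clearance does not mean that no drug reaches the gut. A 300 g rat receives 15 mg daily. If just 1% entered the intestine through bile or across the gut wall, that would put 150 µg into perhaps 15 g of contents, or about 10 µg/g. The percentage is a guess, but susceptible Gram-positive bacteria are inhibited at around 1 µg/mL, and poor absorption would keep the drug there. The clostridia that make secondary bile acids are susceptible, as are some organisms supplying benzoate for hippurate. Over 28 days, both routes could therefore lower these metabolites through bacteria, and your subtraction would return nearly zero for an entirely bacterial effect.

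Systemic exposure is also mismatched, being far higher after injection. Any resulting impairment of renal hippurate secretion would be subtracted from oral rats that never experienced it. Your injury markers may flag this, but cannot correct it.

I would therefore drop the subtraction, which risks a seriously wrong answer. For each metabolite, model log concentration by treatment and day, with rat and cage as random effects, and report oral versus oral vehicle with its confidence interval. Measure plasma vancomycin to confirm that oral exposure is negligible, and collect feces from all groups for bacterial load and composition. If oral rats show depleted bacteria with little circulating drug, that contrast is your best estimate of the gut-mediated effect. It is probably mostly bacterial, but this design cannot supply an exact percentage, and the injected group should be reported separately.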